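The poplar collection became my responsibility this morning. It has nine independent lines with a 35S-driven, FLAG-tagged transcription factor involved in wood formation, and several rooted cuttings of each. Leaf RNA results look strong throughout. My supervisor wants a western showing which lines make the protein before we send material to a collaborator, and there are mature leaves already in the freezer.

Those frozen leaves are tempting, but what would an empty lane mean? The line might make no protein, or its leaves might break the protein down while the stem keeps it. Strong RNA cannot separate those possibilities, and boiling in SDS will not bring back something already gone.

My best chance is the tissue that normally uses this factor. I will check wild-type organs by qPCR, expecting developing xylem to come out highest. If it does, I will peel the bark from spare cuttings and scrape the soft xylem beneath. My first gel will hold xylem and leaf from two lines and an untransformed tree. I cannot assume that the factor is stable in xylem, so that gel will settle the tissue. Then I will compare all nine at a matching developmental stage.

For blank leaves, I will isolate protoplasts from fresh ones and blot them after zero, two and four hours in 50 µM MG132 or DMSO. A band unique to MG132 would suggest proteasomal breakdown. I will also tell our collaborator that the fusion's activity still needs testing.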